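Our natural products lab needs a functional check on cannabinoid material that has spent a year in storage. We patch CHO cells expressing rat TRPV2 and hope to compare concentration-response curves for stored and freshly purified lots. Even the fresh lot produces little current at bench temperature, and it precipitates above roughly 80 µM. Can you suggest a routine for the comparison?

Give every cell a single heat ramp to about 60 °C in compound-free solution, then test either lot at a steady 42 °C. Keep both stages. The ramp boosts the signal, but cooling back to bench temperature can make responses too sluggish to finish, so your comparison would depend on exposure time.

Use a new coverslip each time, subtract the warm baseline taken after priming, and let each concentration plateau, staying below precipitation. This routine is not widely validated, so establish that the fresh lot's curve levels off in your cells before comparing apparent potencies.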